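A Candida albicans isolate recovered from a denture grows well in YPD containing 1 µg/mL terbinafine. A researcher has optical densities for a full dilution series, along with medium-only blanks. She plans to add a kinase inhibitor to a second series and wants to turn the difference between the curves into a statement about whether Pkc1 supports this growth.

Let B be the blank, G the untreated growth signal, and f(c) the fraction of growth remaining at terbinafine concentration c. Without inhibitor, the reading is

OD₀(c) = B + G × f(c).

An inhibitor leaves a fraction h of growth on its own. In a simple model, it also multiplies the cells' drug sensitivity by s and leaves a fraction a of the drug effective:

OD₁(c) = B + G × h × f(s × a × c).

Subtracting B and dividing each series by its own terbinafine-free value cancels G and h. Defining MIC80 as the lowest concentration leaving at most 20% growth gives, approximately,

MIC80 without inhibitor / MIC80 with inhibitor = s × a.

The question concerns s, but the plate measures only the product. Interference can therefore erase real sensitization, and replication cannot recover it. The procedure follows from this.

1. Keep a near one by choosing staurosporine. The more selective cercosporamide can miss the terbinafine effect and reportedly protects hypersensitive mutants, as though a were small. Evidence is sparse, and actual inactivation is unproven. Since a belongs to the pair of compounds, success with fluconazole or fenpropimorph does not transfer.

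2. Keep h near 0.9. Dilute staurosporine twofold across about 5–1,000 ng/mL and select the highest dose meeting that condition, using 37.5 ng/mL for orientation.

3. Sample f widely in both series, including points above 0.5. Record OD600 after 48 hours at 30°C, normalize, and calculate the ratio. A value above one indicates sensitization.

4. Examine a before accepting a negative. Enhancement of micafungin establishes only activity. Better growth at inhibitory terbinafine levels reveals antagonism, and rescue of a hypersensitive strain requires switching inhibitors.

5. Interpret s cautiously. It includes staurosporine's other kinase targets, so assigning it to Pkc1 requires genetics. It may also truly be near one. Cdr1-driven fluconazole resistance largely withstands Pkc1 inhibition, though the terbinafine case is unsettled.

Both h and a need reassessing in another medium or species.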